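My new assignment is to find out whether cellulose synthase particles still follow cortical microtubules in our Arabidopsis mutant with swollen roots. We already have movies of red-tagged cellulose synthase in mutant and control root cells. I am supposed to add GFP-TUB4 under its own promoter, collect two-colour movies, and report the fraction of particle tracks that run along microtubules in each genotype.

That fraction means little unless the microtubules are labelled. Ordinary GFP-TUB4 works in shoots but lingers in the cytosol of root cells, so properly guided particles could appear to have no microtubule beneath them. Extra transformants are unlikely to fix this, and 35S expression would add its own growth defect.

I will therefore use TUB4 with Thr166 changed to alanine, which incorporates well in roots. I will number from tubulin's initiator methionine, attach GFP at the N-terminus and use 1.5 kb of native promoter.

I need to examine roots from around ten lines, count filament crossings per unit line length, and verify the peaks with an independent label. Since the evidence for normal growth is qualitative, I will also compare elongation, skewing and twisting with untransformed plants.

Then I can cross one validated line into both backgrounds and divide aligned tracks by total tracks. If mutant arrays look sparse, antibody staining will show whether the loss is real. If our gene turns out to affect tubulin phosphorylation, I will need a second reporter.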